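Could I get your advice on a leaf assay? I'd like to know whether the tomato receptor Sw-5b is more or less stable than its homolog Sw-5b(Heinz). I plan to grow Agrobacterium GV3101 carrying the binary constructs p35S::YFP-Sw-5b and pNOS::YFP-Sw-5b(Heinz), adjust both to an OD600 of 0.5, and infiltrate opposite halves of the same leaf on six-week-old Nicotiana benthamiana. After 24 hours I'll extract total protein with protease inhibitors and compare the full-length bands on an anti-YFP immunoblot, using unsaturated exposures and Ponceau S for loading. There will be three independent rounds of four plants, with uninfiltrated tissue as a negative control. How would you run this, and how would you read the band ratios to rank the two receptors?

The half-leaf pairing and unsaturated blots are good, but I see that one receptor is driven by 35S and the other by NOS. A band at 24 hours reflects how much protein was made as well as how much was lost, so reading it as stability requires similar synthesis rates. Could they be close enough here? That's unlikely, since 35S is usually much stronger, very roughly tenfold, which would swamp a twofold or threefold difference in half-life. Matching OD600 equalizes the bacteria and Ponceau checks loading, but neither corrects for transcription. I'd expect a brighter Sw-5b band even if the proteins were equally stable, or Sw-5b somewhat less so.

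I would therefore move Heinz into the same 35S vector, with identical untranslated regions and tag, keep your replication, and check YFP transcripts by RT-qPCR. To measure loss directly, infiltrate cycloheximide at about 100 µM at 24 hours, alongside a solvent control, and sample at 0, 2, 4 and 8 hours. Normalize each full-length band to loading and then to its own time zero, and compare the decay curves across your three rounds.

The band ratios from your current constructs can't rank the receptors. Put both under the same promoter, run the chase, and call the one that reproducibly decays more slowly the more stable.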